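Anyone counting the plantlets in a flask of sucrose-fed black pepper embryos would overestimate the crop. Most embryos convert, but their taproots are weak and many die after potting. Reaching one necessary stage gives no assurance of passing the next, a point that also concerns users of our protein facility.

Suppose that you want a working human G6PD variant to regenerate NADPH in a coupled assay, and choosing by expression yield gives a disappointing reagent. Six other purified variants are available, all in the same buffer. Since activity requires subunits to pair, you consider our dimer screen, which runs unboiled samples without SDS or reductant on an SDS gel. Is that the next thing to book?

Pairing is an intermediate achievement, and selecting on one admits candidates that fail later. Your dimers are the plantlets, and making NADPH is survival in soil. The heaviest dimer band could lead you to scale up your poorest enzyme.

On this gel, functional G6PD runs as roughly 70% monomer, while variants that bind structural NADP+ poorly can remain as a slow, dysfunctional dimer, probably a misshapen one. Not every laboratory finds this, so book activity assays to check it.

Submit wild type and defective K403Q too, for three independent runs. Ask for each of the three dimer-region bands as a fraction of those bands plus monomer. Treat raised top dimer with reduced monomer as a warning, and choose among normal-looking variants by specific activity and thermostability.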